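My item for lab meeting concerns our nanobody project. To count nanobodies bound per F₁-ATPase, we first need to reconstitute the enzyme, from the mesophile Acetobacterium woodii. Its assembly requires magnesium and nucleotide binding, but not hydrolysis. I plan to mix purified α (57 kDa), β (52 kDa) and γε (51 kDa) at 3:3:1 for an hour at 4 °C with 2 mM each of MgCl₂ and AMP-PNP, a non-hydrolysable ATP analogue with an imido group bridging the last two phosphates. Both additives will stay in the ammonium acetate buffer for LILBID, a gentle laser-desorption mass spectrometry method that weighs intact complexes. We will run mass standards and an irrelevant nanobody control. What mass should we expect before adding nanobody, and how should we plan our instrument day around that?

Three α, three β and one γε add up to 171 + 156 + 51, or 378 kDa. Up to six bound Mg-AMP-PNP would bring that to about 381 kDa. But that is the mass if the ring closes, and I have not established that it will.

Could the additives spoil the measurement? They may broaden and shift the peaks, but LILBID tolerates millimolar additives fairly well, and steps of roughly 15 kDa per nanobody should remain countable. Nucleotide loss during buffer exchange is no concern either, since I am keeping it in.

The analogue bothers me more. That hydrolysis is dispensable does not mean that any non-hydrolysable nucleotide will do. I know that F₁ binds nucleotide at the α–β interfaces, with the phosphates contacted by one subunit's P-loop and, at catalytic sites, an arginine from its neighbour. Replacing the bridging oxygen with NH changes hydrogen bonding and geometry just where the subunits must join. AMP-PNP certainly binds finished F₁, but there the ring already holds the site together. Free subunits could bind it and still associate too weakly to complete the ring, though results on this differ between labs. I would then see αβ near 109 kDa, αβγε near 160 and perhaps α₂β₂γε near 269. Neither standards nor an irrelevant nanobody would rescue that day.

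What about the cold? Many F₁ enzymes are cold-labile, though nucleotide often protects them, so I rank this lower. An ATP reaction at the same temperature would help separate the explanations. ATP is also a usable substitute, because counting nanobodies does not require blocked hydrolysis, and turnover should be slow at 4 °C.

I cannot be sure, but I think subcomplexes with little intact F₁ are likely enough that I should not book the day around 381 kDa from this recipe. I will assemble a parallel batch with MgATP and measure both first, without nanobody, from the monomer range upwards. The titration goes ahead on whichever gives a clear peak near 380 kDa, and I expect that to be the ATP batch.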